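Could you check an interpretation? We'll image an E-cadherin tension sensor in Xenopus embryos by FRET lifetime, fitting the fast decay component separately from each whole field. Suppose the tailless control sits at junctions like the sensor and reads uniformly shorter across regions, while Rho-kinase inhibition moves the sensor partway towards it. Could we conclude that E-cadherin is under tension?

Most people would worry about embryo autofluorescence, but your fit already separates it. My own eye goes to the engineered baseline, because a reference that mimics the effect will mask it. In RNA interference screens, a supposedly neutral control RNA can dim a reporter, so equally dimming hits look harmless. Among tension sensors, two truncated nuclear envelope controls in mouse embryos read longer than their sensors, making tension appear negative.

That trouble requires a control shifted in the direction of load. Yours would lie on the relaxed side, properly localised and regionally stable, with the sensor approaching it as contractility falls. Those are the conditions for a usable baseline, and partial movement plausibly reflects incomplete inhibition.

So yes, you could. Report sensor minus tailless lifetime, with embryos as replicates.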